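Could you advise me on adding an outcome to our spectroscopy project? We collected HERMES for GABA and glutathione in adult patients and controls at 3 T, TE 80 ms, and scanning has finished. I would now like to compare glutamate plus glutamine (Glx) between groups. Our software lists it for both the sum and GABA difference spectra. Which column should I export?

Export both, prespecifying the difference estimate as exploratory and the sum as a sensitivity check. Avoiding subtraction sounds safer, but both use all transients, and adult sum Glx tends to scatter more relative to its mean and may follow linewidth. Other labs report mixed results, so before unblinding, calculate SD/mean and the linewidth correlation for each column, by region and scanner. Adjust your comparison for linewidth and scanner. Do not convert either column into short-TE PRESS equivalents: both reproduce PRESS rankings poorly, and multiplying leaves those rankings unchanged.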